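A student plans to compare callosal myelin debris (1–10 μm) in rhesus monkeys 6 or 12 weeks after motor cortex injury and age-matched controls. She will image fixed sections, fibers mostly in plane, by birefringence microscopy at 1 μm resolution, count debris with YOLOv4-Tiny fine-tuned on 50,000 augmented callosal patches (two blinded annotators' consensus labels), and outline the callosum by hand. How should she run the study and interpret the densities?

Detector errors would distort the comparison if they differed between injured and control tissue enough to rival the injury effect. That is unlikely here. The network is trained on blinded consensus labels from the same structure, and in-plane fibers appear as streaks quite unlike rounded debris. Any misses in crowded fields would tend to shrink a real increase slightly.

She should image coded, anatomically matched sections with identical settings, fix one detection threshold, and report precision and recall on held-out sections. She should then divide counts by outlined callosal area and compare groups using one mean per monkey. Densities above control indicate injury-related myelin breakdown, and a fall between 6 and 12 weeks suggests net clearance.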